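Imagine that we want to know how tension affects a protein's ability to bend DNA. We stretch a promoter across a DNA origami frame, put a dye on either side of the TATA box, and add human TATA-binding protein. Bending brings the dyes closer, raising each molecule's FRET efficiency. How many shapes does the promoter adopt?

Counting peaks can mislead you here. When this protein and origami are both present, events accumulate at efficiencies of 0.4–0.5. Remove either and that excess disappears, so your protein-free control looks reassuring. Whether it reflects an artefact or partial bending favoured on the frame remains open.

The control you need keeps the protein and drops the frame: the same labelled promoter as a free duplex. If the excess is absent there and holds level across origami conditions with protein, give it a fixed-area Gaussian beside the unbent and bent ones, report it as a nuisance component, and count two assigned shapes.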